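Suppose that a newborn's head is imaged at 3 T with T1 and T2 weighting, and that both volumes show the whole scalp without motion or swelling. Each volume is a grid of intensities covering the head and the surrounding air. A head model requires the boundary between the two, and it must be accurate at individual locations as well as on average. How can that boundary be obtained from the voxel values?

Separate head from air with an automatic threshold on T1 alone. Air gives almost no signal, whereas scalp is bright, so the boundary divides a dark class of voxels from a brighter one.

Any candidate threshold produces classes with voxel fractions w0 and w1 and mean intensities m0 and m1. The overall mean is M = w0 × m0 + w1 × m1. Total variance is fixed, and equals the variance within classes plus that between them. The most uniform classes therefore come from maximising

w0 × (m0 − M)² + w1 × (m1 − M)² = w0 × w1 × (m0 − m1)².

Evaluate this at every threshold and take the maximum. Bone and fluid are also dark, so fill the boundary in three planes.

The algebra does not rank methods, but against T1 tracings this can give much smaller worst errors than T1-only fitting in FSL Betsurf, at similar mean accuracy. Adding T2 to that fitter can enlarge local errors while hardly shifting the mean, for reasons still unknown. Other tools or acquisitions may rank differently.

Uneven intensity or bright objects touching the head could upset the two-class picture. Compare with a T1-only fit, and adopt the thresholded outline if it follows the skin.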